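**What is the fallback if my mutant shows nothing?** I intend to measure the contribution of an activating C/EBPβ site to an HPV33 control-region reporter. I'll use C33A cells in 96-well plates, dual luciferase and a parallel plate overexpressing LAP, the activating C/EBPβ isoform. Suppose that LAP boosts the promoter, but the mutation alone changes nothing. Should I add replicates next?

**Best answer.** Every arm of your design shares one background, assumed to be ordinary. Laboratory stocks carry old genetic baggage, and repetition faithfully reproduces its effects. E. coli K-12 looks like an empty host for attaching foreign sugars to proteins, yet remnants of its own sugar pathway can block most attachment, making a sound system look feeble.

Your host may be missing something instead, but the error runs the same way. More replicates would just make you confident that a useful site does nothing.

Activating C/EBPβ-site mutations can barely register in C33A despite costing about three quarters of the activity in HeLa. The untested explanation is that C33A has little or no BRM and BRG1, which help C/EBPβ activate transcription. Your LAP plate cannot exclude the problem, because excess LAP stimulates the promoter there regardless, possibly indirectly.

Not all labs see this, so find out directly. Titrate both reporters from 25 to 200 ng per well in C33A and HeLa against a fixed normaliser, including a known activating-site mutant. Confirm that your mutation abolishes binding in vitro. If it does, and activity falls only in HeLa, report that the site's function depends on cell type.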